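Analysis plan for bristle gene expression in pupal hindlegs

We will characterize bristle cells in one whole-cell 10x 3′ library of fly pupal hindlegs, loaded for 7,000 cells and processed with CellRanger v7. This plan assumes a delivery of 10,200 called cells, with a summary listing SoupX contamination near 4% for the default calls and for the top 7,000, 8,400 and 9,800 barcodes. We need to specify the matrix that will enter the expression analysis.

The usual first choice is to run SoupX on CellRanger's default calls, and we will do exactly that. Limiting the number of called cells is useful in pupal leg libraries when surplus low-UMI barcodes raise the contamination estimate and have no markers of their own. In the delivery described, the estimate is about 4% with or without the surplus. It is therefore stable, and it lies within the ordinary whole-cell range of 0–10%. Exceeding the loading target gives no separate reason for a cap, since that target is not an upper limit.

We will correct the counts using the estimate from the default calls. During routine quality control, we will view any low-UMI peak and choose this library's UMI threshold as we normally do. Cells with fewer than 450 detected genes or a mitochondrial share above 10% will be excluded.

The corrected, filtered matrix will then be normalized and clustered, and the bristle clusters will be compared with the remaining cells to identify enriched genes.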